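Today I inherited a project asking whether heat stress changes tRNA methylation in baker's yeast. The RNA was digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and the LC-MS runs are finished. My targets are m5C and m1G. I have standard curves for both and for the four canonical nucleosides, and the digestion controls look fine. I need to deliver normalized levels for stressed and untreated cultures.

This enzyme mixture would worry me if I were counting mnm5s2U or its geranyl and seleno relatives. Those can partly emerge as an unidentified product 154 Da heavier (about m/z 458.1 for protonated mnm5s2U), causing undercounts despite scant dinucleotide and good spike recovery. But I am measuring m5C and m1G, and the limited evidence confines that product to certain hypermodified uridines. Ordinary calibration fits this job. I will convert each area using its own curve, divide by the summed canonical nucleoside amounts, and compare the two conditions across biological replicates.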